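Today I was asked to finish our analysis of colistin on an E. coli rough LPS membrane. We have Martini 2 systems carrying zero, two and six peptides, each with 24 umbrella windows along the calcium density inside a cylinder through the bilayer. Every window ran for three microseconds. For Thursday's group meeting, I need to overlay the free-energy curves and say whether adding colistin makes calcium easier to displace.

I should screen all 72 windows for freezing before I overlay anything. Martini 2 headgroups and their water can lock in place as calcium leaves, and the six-peptide system is likely to lock first. At one calcium density, I could be comparing a glass with a fluid and getting colistin's effect backwards. Histogram overlap would not warn me.

From each window's last microsecond, I'll make separate lateral density maps for calcium, core sugars and headgroup water. Crisp spots in place of a smear, particularly for water, are the warning sign. The same frames will give me each lipid A phosphate's RMSF, √⟨|x − ⟨x⟩|²⟩, whose average I'll plot against calcium density. My reference will be an unbiased run without colistin.

Wherever RMSF falls and the maps sharpen, I'll shade that curve. Only densities unshaded at all three loadings can support a claim about displacement. If none remain, or stiffness rises along with freezing, I'll say on Thursday that the effects are entangled. Shading isn't a validated correction, so I'll also propose atomistic runs.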